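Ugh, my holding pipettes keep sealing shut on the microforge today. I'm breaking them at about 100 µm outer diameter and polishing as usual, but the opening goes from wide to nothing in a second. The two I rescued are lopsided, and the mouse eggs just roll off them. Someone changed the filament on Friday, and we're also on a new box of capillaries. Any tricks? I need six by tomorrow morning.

My bet is that the new filament runs hotter at your usual setting. Turn the heat right down, then creep up on a scrap pipette until the glass takes five to ten seconds to round off. Work with at most a dull red glow, use short pulses, and stop at an opening of about 15 to 20 µm. If the glass bead wasn't replaced, melt a small one onto the filament.

The lopsided tips probably come from off-centre heating or slanted breaks, and eggs roll off because they can't seal against the rim. Face the tip squarely at the bead, with both in the same focal plane and a small gap between them. Set this with the heat on, since the filament moves as it expands. Discard any angled or chipped breaks, because polishing won't square them.

Check the capillary box too, as a different wall thickness or softer glass changes the melt, and an internal filament can leave an uneven opening. Polishing an old capillary alongside a new one will settle it: if both collapse, it's the heat.

For tomorrow, break ten or twelve, and test the first good one on a spare egg before finishing the rest. You can often rebreak sealed ones just behind the tip. If the forge still won't behave, borrow some ready-made holders from a transgenic or IVF lab.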